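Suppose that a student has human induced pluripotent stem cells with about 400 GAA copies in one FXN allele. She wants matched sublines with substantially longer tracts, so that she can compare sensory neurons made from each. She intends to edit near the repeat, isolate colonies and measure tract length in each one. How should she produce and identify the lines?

Question 1. Where do clones with longer tracts come from, and which enzyme does that suggest?

They come from repair of a double-strand break next to the repeat. In mouse embryonic stem cells, one wild-type Cas9 cut adds roughly 100–240 repeats to a 400-copy FXN tract in a few percent of clones, and about nine in ten keep their length. The D10A nickase looks gentler and does lengthen the C9orf72 repeat, but it gives no detectable gains at this FXN tract. Human cells may respond differently, so wild-type Cas9 is her starting point, with the yield still to be measured.

Question 2. What should she do at the bench?

She should use a single guide that cuts 13 bp downstream. The mouse recipe is to precomplex 122 pmol of Cas9 with 230 pmol of guide RNA, electroporate two million cells, move them from feeders to gelatin after two days, and pick colonies on day ten. She will need to adapt delivery and culture to her human line. Next, she should amplify across the repeat, run parental DNA alongside, and confirm larger products by long-read sequencing. A missing band does not count as a gain, even when the other allele amplifies well. She should also sequence both flanks, since cutting commonly leaves small indels at C9orf72 and may do so here.

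Question 3. How does she decide whether to commit to a large run?

Results differ between labs, even before a change of species. She should size about 96 clones each from mock, wild-type Cas9 and D10A treatments, with one guide shared by both enzymes. At a true rate of 2%, a set of 96 contains no expansion about one time in seven. She should therefore examine up to about 300 cut clones before dropping the guide, and scale up once confirmed gains give her a yield to plan around.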